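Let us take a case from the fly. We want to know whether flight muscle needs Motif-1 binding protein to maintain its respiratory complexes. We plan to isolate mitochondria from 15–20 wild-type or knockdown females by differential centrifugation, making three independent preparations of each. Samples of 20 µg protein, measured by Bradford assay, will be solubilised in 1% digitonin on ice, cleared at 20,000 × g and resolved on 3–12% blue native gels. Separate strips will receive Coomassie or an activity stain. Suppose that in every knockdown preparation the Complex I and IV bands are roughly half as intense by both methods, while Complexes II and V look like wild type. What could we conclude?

The obvious reading is that the knockdown lowers the amounts of assembled Complexes I and IV. Before accepting it, we ask whether we might simply have put less mitochondrial material in the knockdown lanes, since a Bradford assay also counts contaminating protein and we measure it before solubilising and clearing. But underloading by half would dim every band by about half. Complexes II and V come from the same extracts and are unchanged, so they serve as our internal loading controls. Nor would a pipetting slip pick out the same two complexes in three independent preparations.

Unequal loading therefore cannot explain the pattern. Because Coomassie and activity staining fall together, we can attribute the lost activity to there being less of each complex, with no need to suppose that what remains works poorly. We conclude that Motif-1 binding protein is needed, directly or indirectly, to maintain normal levels of Complexes I and IV in flight muscle, with both falling to roughly half on knockdown while II and V are spared.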